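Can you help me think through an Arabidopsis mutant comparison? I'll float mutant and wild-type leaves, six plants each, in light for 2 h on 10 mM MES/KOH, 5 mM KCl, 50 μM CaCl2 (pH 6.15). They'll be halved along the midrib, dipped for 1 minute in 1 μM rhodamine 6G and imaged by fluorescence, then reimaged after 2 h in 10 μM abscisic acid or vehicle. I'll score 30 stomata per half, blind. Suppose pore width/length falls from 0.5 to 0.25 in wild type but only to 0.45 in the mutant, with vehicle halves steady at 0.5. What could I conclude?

Both genotypes start at 0.5, so they have the same room to close. With abscisic acid, the wild-type ratio falls by 0.25, or 50%, while the mutant falls by 0.05, or 10%. The steady vehicle halves show that cutting, imaging and two more hours of floating don't close the stomata by themselves, and blind scoring protects against biased measurement.

Rhodamine 6G can accumulate in mitochondria and impair respiration, so it is reasonable to ask whether it alters living guard cells. To produce your result, though, a one-minute dip at 1 μM would have to block closure in the mutant while sparing the wild type and leaving resting apertures unchanged in both. That is a very light exposure, every half receives it, and the stained wild type closes strongly, showing that the response works with the dye present. It isn't a credible explanation for a fivefold difference.

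For the analysis, average the 30 stomata in each half, calculate the hormone-minus-vehicle change for each plant, and compare those values between genotypes, with six plants per group.

Provided the difference is consistent across plants, you can conclude that the mutant is strongly impaired in abscisic acid-induced stomatal closure, showing about a fifth of the wild-type response to 10 μM over two hours.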